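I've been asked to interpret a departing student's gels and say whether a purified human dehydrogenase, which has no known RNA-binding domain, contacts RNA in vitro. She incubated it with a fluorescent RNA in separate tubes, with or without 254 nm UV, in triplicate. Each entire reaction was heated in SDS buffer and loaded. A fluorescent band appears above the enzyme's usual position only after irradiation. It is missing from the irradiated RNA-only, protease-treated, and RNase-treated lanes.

An unconventional binder and a control in a different tube make me pause. That combination is troublesome in Trizol interphase preparations, where the presence of crosslinked complexes increases recovery of free protein. There I would mix isotope-labeled irradiated and unirradiated cells before extracting, and withhold any binding claim until I saw an RNase-dependent shift.

But she loaded each reaction in full. There was no recovery step at which the tubes could retain different amounts of free protein. The fluorescence also follows the RNA itself, and the digestion lanes show that the slow species contains both RNA and protein. Her unirradiated lanes are therefore a fair baseline, and isotope labeling would add nothing.

I'll quantify the gels in the usual way. After checking for saturation, I'll subtract local background, divide shifted fluorescence by total lane fluorescence, and compare irradiated with unirradiated reactions across the three repeats. I'll report that the enzyme directly contacts this RNA under these in vitro conditions. Sequence preference and binding inside cells are separate questions.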